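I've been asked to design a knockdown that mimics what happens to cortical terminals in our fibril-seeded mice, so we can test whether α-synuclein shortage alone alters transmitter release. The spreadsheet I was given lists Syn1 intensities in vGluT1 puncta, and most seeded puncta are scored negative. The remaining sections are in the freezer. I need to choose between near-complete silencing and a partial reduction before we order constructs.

Those negatives tempt me toward complete silencing, but my whole design would then rest on residues 91–99 staying visible. That's where Syn1 binds, and aggregation may obscure it. If the terminals retain most of their protein, I'd be modeling the wrong condition.

Before ordering, I'll stain neighboring sections from all seeded and control mice, one set with Syn1 and one with C-terminal Syn9027. I'll define puncta by vGluT1 alone, subtract background, and average by mouse. Each antibody then gives me a loss of 100 × (1 − seeded mean / control mean).

Those two intensity losses will set my provisional target range. Positive fractions are too dependent on antibody and cutoff to choose a dose from. If both antibodies show moderate dimming, I want a partial knockdown. If only Syn1 falls, I haven't established a shortage to mimic.

Masking remains a hypothesis, and truncation could weaken the C-terminal stain, so I'll test several knockdown levels. One antibody should do for validating the knockdown itself, since nothing should be aggregating there.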